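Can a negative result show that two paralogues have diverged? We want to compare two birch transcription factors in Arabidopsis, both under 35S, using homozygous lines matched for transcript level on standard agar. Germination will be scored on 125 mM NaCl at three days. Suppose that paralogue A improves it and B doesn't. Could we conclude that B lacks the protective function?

Best answer: The matching is done without the treatment, while the comparison is made with it. Stress can change promoter activity and RNA stability, and two messages sharing a promoter needn't be equally stable. If B's transcript dwindles on salt while A's persists, you would report different protein functions when the difference might be only in dose. That is a possibility to check, since strong 35S expression can fall sharply under salt.

Run qPCR on all lines and wild type at day three, on both 0 and 125 mM NaCl, using at least three independent pools each and salt-stable references. A fall in B across independent lines, beyond replicate variation, leaves its function undecided. To argue for divergence, choose A and B lines that are strongly and comparably expressed on the salt plates, and compare those.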